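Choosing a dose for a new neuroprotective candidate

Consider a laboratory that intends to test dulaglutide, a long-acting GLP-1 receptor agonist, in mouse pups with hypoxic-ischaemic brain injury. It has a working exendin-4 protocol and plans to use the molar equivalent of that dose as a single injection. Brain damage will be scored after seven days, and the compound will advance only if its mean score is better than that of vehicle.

Sharing a receptor does not make two drugs interchangeable in a newborn animal. A long-acting agonist can produce hypoglycaemia for a day or more in injured mouse pups, and can fail at a borrowed dose despite being protective at a lower dose with glucose. This is true of semaglutide, but remains an open question for dulaglutide. Dose selection should therefore begin with blood measurements.

First, allocate injured pups within each litter to the proposed dose or to vehicle. Use injured animals because surgery, hypoxia and interrupted suckling may themselves affect blood sugar. Take glucose readings 30 minutes, 2 hours and 24 hours after the injection.

Next, compare the groups at each time. Where the drug group is lower, the first remedy to try is less drug combined with oral glucose. Supplementation alone might leave another harmful effect of high exposure in place, and a smaller dose cannot be presumed safe without supplementation. Give the first glucose with the injection, let later readings determine further feeds, and repeat the series to verify that the fall has been corrected. Where both groups are equally low, attention belongs on the injury procedure and feeding. Where readings are normal, proceed, and investigate any subsequent lack of benefit in terms of other toxicity, exposure, timing and sample size. Poor entry into the brain should not be the default explanation.

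Then run the efficacy experiment at the chosen dose. If treated pups receive glucose, an injured group must receive vehicle and the same supplement, or any benefit could not be assigned to the drug.

Finally, tabulate mortality for each group. When dead animals are given the highest injury score, extra deaths can offset protection in the mean, so survivors should also be shown on their own. The laboratory should decide whether dulaglutide advances from these results, obtained at a dose whose effect on blood glucose it has measured.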